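**Scheduling short recordings**

Bafilomycin is meant to halt the last stage of a cell's recycling, so that material piles up and turnover can be measured. It also boosts a signal at the start of the pathway, probably through oxidative stress, so treated cells give a false resting level.

Urethane is meant to keep a mouse unconscious during retinal recordings. For unknown reasons, it also slows the oscillation of a degenerating retina, so a filter designed from those recordings is tuned too low. In both cases, a value obtained with an experimental aid is mistaken for the system's own.

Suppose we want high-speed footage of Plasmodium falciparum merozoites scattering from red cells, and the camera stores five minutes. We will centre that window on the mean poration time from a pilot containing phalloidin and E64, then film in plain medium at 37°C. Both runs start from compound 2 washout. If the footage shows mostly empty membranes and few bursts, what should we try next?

The schedule is borrowed from a drugged system, and a drug can move events besides the one it blocks. E64 stops a final step, as bafilomycin does, and our window resembles the mistuned filter. We may be arriving after most bursts and blaming the culture.

E64 can postpone vacuole rupture and poration to roughly twice their normal time, and may obscure differences between lines. The mechanism is unknown and other labs' experience is mixed, so check it and do not simply halve the pilot's value.

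1. Hold schizonts in 1 µM compound 2 for 4–6 hours.
2. Wash into E64-free medium at 37°C, and film at a slower frame rate from within 4.5 minutes to about 30 minutes.
3. Compare vacuole rupture times with a separate E64 dish, filmed for longer.
4. Centre each line's high-speed window on its E64-free bursts, expecting most controls between 7 and 21 minutes.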